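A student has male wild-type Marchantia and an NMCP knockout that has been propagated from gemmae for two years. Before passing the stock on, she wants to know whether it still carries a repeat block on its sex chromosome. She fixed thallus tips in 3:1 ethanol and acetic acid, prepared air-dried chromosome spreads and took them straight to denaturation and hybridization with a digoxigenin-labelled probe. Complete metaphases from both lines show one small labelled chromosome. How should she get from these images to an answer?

A FISH signal appears only when the target is present and the probe can reach and pair with it. Ignoring background, it follows that:

Fraction with signal = fraction carrying the target × probability of detecting it when present.

Comparing genotypes therefore requires similar detection probabilities. In formaldehyde-fixed nuclei that requirement can fail, because a concentration suitable for wild type can leave a lamina mutant blank, even at an abundant repeat. For such Marchantia nuclei, one would start at 0.1%, a working value with only qualitative support, and test a series in both genotypes.

These tips were fixed in ethanol and acetic acid, which introduces no formaldehyde crosslinks. Such spreads are the very preparation used to check for a target when nuclei are blank, and both lines give signal. There is no formaldehyde concentration to adjust.

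She should score as usual. She selects complete metaphases by DAPI, records which chromosome is labelled and reports the labelled fraction for each line. A consistent signal on the small sex chromosome means that the knockout retains the repeat block.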